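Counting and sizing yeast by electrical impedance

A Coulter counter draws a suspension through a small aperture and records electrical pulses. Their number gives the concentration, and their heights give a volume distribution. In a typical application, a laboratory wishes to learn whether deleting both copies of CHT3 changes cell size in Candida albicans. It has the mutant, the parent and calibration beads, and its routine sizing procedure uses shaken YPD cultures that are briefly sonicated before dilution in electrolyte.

The significant detail is the pairing of a Cht3 deficiency with YPD broth. In this medium, at both 30°C and 37°C, mutant daughters remain attached at the septum. A group of m cells crosses the aperture as one object, so the concentration reads about m times too low and the volume about m times too high. Brief sonication may not break these attachments, and they persist in stationary phase. Excluding large pulses would bias the very distribution under study.

The defect is not evident on nutrient-poor Winge agar at 30°C, so the remedy lies in the culture. Handle mutant and parent in parallel.

1. Prepare plates containing 0.3% yeast extract, 0.2% glucose and 2% agar (w/v).
2. Streak each strain and incubate for 24 hours at 30°C.
3. Streak that growth onto new plates and incubate for a further 14 hours at 30°C.
4. Harvest from the surface, wash, and suspend in PBS. Omit any broth outgrowth. Liquid Winge is no substitute, as it also serves to induce filaments.
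5. Under the microscope, score a few hundred particles from each suspension and calculate m as cell bodies divided by particles. Both should consist largely of single cells and budding pairs. Include broth-grown mutant as a positive control for clustering.
6. If the values agree, dilute in filtered electrolyte and record counts and volumes. Otherwise, size individual cells from micrographs.

The microscopic check matters because the evidence for normal separation is narrow and qualitative. Whether poor nutrition, surface growth or both are responsible is unknown, so other agars, temperatures and mutants need their own verification.

State the medium and growth phase alongside the volumes, which may differ from those in broth. A mutant that looks normal on these plates has not thereby been shown to retain the gene. To display its separation defect, grow it in YPD broth.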